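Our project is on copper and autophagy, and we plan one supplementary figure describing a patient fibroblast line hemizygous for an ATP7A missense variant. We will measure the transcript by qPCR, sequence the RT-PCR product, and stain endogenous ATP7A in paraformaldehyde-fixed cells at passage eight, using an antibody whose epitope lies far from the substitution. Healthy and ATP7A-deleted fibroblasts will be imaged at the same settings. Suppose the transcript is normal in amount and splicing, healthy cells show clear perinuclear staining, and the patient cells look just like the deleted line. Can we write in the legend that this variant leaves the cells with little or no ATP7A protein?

We want to get from no visible staining to little or no protein, so let's ask what else could make the patient cells look blank. The substitution is unlikely to destroy a distant epitope, and the healthy and deleted lines show that the antibody works and is specific. Normal transcript amount and splicing exclude an RNA explanation, leaving degradation of a misfolded protein as a perfectly plausible reading.

But our positive control shows that we can detect ATP7A when it is concentrated in the trans-Golgi network. Will it be concentrated there in the patient cells? A missense protein can be retained throughout the endoplasmic reticulum. Also, ATP7A exports copper, so fibroblasts with a defective pump accumulate copper even in ordinary medium, and elevated copper is the signal that sends ATP7A out to vesicles and the plasma membrane. A variant that still responds to that signal could therefore be dispersed. The same medium does not guarantee the same intracellular copper or the same localisation.

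Would we still see dispersed protein? A fibroblast is large and flat, and its Golgi occupies a small fraction of its area. Spreading a modest endogenous signal over the whole cell could lower its brightness per pixel by roughly an order of magnitude, enough to lose it in autofluorescence and nonspecific staining. Identical settings do not solve this, and the deleted line only shows us what background looks like. A cell with substantial dispersed ATP7A could look just the same.

So there is a real risk that we would be calling mislocalised protein absent, and we should not write that legend from these data. We should run an immunoblot of whole-cell lysates from all three lines, with a dilution series of healthy lysate to establish the detection limit. If the patient band is absent or much reduced, the claim is supported. Until then, we can write that perinuclear ATP7A staining was undetectable in the patient cells.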